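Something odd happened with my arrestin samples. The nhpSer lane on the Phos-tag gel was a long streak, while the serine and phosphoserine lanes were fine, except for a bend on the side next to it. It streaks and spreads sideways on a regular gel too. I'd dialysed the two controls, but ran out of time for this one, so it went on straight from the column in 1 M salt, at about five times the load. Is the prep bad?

The prep is probably fine. The 1 M salt and fivefold load are enough to explain this, as salt distorts the local electric field, widening the lane and bending its neighbours, while overloading adds streaking. Seeing the same thing on a regular gel points away from anything specific to Phos-tag or nhpSer.

Put 50 to 100 µl through a spin desalting column, or dialyse it, into the same buffer as the controls. Spin for 10 minutes at top speed in the cold, remeasure the concentration and match the control load, usually 1 to 2 µg for Coomassie. Try an aliquot first and keep around 150 mM salt, since arrestin can precipitate if it goes too low.

For a quicker check, dilute it fivefold in salt-free buffer and load the same volume as before. That matches the load and brings the salt to 200 mM, which a regular gel should tolerate. A sharp band at the right size means you can go on to Phos-tag with the desalted sample. Keep the volumes equal and fill empty wells with 1x sample buffer to help the lanes run straight.

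If it still streaks, check for nucleic acid, which can come along in a high-salt eluate. An A260/A280 well above about 0.6 suggests this, and nuclease treatment at low salt followed by a heparin column should clear it. Material stuck in the well, or a big loss on spinning, suggests aggregation, so try fresh reducing agent and heating at 70 °C for 10 minutes, and check by size exclusion. I'd only consider remaking it if the clean sample is mostly aggregated or shows a ladder of smaller fragments.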